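A hasty reader would take every cell in a mouse colon's dendritic cell gate to be a dendritic cell. Some are unusual macrophages, which display the accepted markers and lack the one used to reject them. Their behaviour then gets attributed to dendritic cells.

In flies, extra sleep followed by less sleep can look like one brain circuit's rebound. But the "brain" driver used to activate the neurons can also reach the nerve cord, which probably supplies the second phase. In both cases, two populations are read as one.

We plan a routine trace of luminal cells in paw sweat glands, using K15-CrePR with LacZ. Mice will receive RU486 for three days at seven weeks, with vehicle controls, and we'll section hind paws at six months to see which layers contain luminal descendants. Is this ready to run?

The plan accepts one marker's word for a cell's type, which lets any population sharing it go unnoticed. Long-lived myoepithelial cells could be our macrophages, labelled from the start and later misread as luminal progeny.

Revise it first. K15 appears to broaden with maturity, and even two days of adult induction can label both layers. Laboratories differ on this, so include the check below.

1. Move RU486 to postnatal days 5–9, dosing daily.
2. At day 22, co-stain for K18 and smooth muscle actin.
3. Require clear luminal labelling and near-zero myoepithelial labelling.
4. Collect induced littermates and vehicle controls at day 180, and compare with that baseline.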